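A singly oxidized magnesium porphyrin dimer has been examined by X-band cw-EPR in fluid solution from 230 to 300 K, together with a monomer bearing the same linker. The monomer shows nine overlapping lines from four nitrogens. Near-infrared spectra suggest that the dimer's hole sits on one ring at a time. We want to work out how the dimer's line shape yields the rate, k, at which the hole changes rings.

First separate the unresolved proton couplings from the monomer's line width, because hopping changes their contribution.

Protons with couplings aᵢ give a line a variance of σ² = Σaᵢ²/4. Fast hopping exposes the spin to twice as many protons at half the coupling, giving 2Σ(aᵢ/2)²/4 = σ²/2. Their width therefore shrinks by up to √2.

Finite hopping meanwhile adds broadening, 1/T₂ ≈ Δω²/(8k), where Δω is the angular frequency difference between sites. These effects can cancel, so a fit with halved nitrogen couplings and unchanged widths establishes neither negligible protons nor the fast limit. Nitrogen-only exchange simulations include the broadening but omit the narrowing, so they should fit poorly or overestimate k.

The method follows from this. Record frozen-solution ¹H ENDOR, confirm that monomer and dimer match, and extract isotropic couplings by simulation. Exchange the largest alongside nitrogen, each acting only while its site holds the spin. Refit the monomer's residual width at each temperature with negligible exchange, so that protons count once. Fix it and fit only k.

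This reasoning has had little experimental testing, so compare rates with and without protons.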